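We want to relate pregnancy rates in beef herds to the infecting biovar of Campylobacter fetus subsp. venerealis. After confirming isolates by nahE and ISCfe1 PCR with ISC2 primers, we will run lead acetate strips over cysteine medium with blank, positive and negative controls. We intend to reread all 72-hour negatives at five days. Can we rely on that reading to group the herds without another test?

Yes for the positives, provided your controls behave. Waiting five days catches most intermedius isolates missed at 72 hours, and biovar venerealis stays negative, so a black strip needs nothing further.

The negatives need one more test, because a small share of intermedius isolates remain white and would put herds in the wrong group. Run L-cysteine transporter PCR on those alone. Assign herds with 310 bp isolates to venerealis, and place those with 714 bp isolates under intermedius as the favoured call, reporting both strip and PCR results.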